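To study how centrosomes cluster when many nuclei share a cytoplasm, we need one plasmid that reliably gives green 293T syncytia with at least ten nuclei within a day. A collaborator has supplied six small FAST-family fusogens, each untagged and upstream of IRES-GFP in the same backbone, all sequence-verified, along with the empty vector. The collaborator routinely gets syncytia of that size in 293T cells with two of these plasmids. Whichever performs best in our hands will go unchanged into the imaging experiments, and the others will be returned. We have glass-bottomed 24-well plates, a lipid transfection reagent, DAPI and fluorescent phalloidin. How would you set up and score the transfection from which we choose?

You are choosing a plasmid to use exactly as supplied, and your collaborator already gets large enough syncytia with two of them. So at least one is likely to work, and the comparison should resemble the eventual imaging experiment.

The six may differ in expression, trafficking and stability as well as fusion activity. That would matter if you were ranking the proteins' intrinsic abilities, but whatever makes a plasmid perform well here will accompany it into your experiments. Tags, blots and normalising to GFP would therefore add nothing to the decision. GFP brightness is a poor score anyway, because fusion with untransfected neighbours dilutes it.

Cell density matters more, since crowded wells offer more fusion partners, but seeding from one suspension handles that. Clumped 293T cells can resemble syncytia, though phalloidin should outline the separate cells, and the empty vector shows how clumps look. Failed division could give a few nuclei, but hardly ten within a day. The more serious risk is that a vigorous fusogen produces huge syncytia that die or lift off. Counting total fusion could then favour a plasmid that leaves little to image, so the score should count usable cells.

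Seed poly-lysine-coated wells to reach about 70 to 80 percent confluence at transfection. Give three wells to each plasmid and three to the empty vector, using 21 wells, with the same DNA amount and lipid ratio throughout. At 24 hours, fix gently with formaldehyde, permeabilise, and stain with DAPI and a red or far-red phalloidin. In five preset fields per well, count attached, green syncytia with at least ten intact nuclei inside one continuous outline. As precautions, score with the labels hidden and repeat the plate once on another day. Keep the plasmid with the highest count averaged over both runs, provided it delivers in every well. I am confident this will find a workable plasmid, and if two finish close together, little is lost by picking the wrong one.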